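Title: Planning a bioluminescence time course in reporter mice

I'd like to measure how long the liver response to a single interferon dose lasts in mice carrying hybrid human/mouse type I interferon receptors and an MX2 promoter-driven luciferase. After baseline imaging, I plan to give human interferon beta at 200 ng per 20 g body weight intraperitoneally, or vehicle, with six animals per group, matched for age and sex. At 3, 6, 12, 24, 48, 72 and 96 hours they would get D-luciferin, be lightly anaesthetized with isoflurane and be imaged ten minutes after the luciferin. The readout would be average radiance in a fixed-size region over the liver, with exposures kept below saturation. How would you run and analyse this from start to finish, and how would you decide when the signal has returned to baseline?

The closest sessions are three hours apart, so luciferin could carry over, but most clears by then and the remainder is small beside a fresh dose. Your schedule is sound.

Randomize, shave the abdomen, and image mice warm and supine after 150 mg/kg intraperitoneal luciferin, keeping timing constant. Blind the region placement. Analyse log radiance relative to each animal's baseline with a mixed model (treatment, time, their interaction, and mouse as a random effect), reporting peak and area under the curve. Define recovery beforehand as the first time the treated-to-vehicle ratio's confidence interval falls and stays within a margin, say 1.5-fold. Expect light to trail transcription by several hours.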